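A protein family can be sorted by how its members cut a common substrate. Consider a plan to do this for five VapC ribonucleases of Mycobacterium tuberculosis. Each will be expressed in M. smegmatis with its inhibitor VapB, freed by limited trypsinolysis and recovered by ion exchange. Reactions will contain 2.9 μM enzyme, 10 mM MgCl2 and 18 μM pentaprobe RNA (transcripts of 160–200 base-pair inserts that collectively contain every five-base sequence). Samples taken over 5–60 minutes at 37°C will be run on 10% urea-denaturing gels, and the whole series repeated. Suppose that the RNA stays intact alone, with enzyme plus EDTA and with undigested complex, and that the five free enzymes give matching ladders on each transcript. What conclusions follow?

Matching ladders could arise if the substrate dictated cleavage, through fragile bonds or a few exposed loops. Intact RNA in the controls excludes appreciable spontaneous breakage. Folding will hide some sites, but a given four-base motif occurs roughly once per 256 nucleotides, or about once per transcript, and the set offers many structural contexts. Enzymes recognizing different motifs would therefore cut different positions, and folding would have to conceal nearly all those differences on every transcript.

Exhaustive digestion could also erase distinctions. However, RNA exceeds enzyme about sixfold, and sampling spans a twelvefold range of times, with discrete ladders remaining. The roughly 3 mM RNA phosphate cannot exhaust 10 mM magnesium.

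A shared contaminating nuclease is another possibility. RNase A carried in with trypsin would remain active in EDTA, while a host nuclease should also act in the undigested complex. A contaminant would need to be both metal-dependent and unmasked by trypsinolysis, which is much less likely than release of VapC.

The five proteins are thus metal-dependent ribonucleases, inhibited by their VapB partners, that share cleavage specificity on these substrates and belong in one group by this test. Identifying the motif requires mapping the cut ends, and their cellular targets could still differ.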